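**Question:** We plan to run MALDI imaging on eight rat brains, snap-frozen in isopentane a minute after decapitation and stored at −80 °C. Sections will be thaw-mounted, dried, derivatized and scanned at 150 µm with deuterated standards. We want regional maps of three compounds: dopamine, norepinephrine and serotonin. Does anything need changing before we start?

**Best answer:** Your targets spend time among things that could react with them, which can deplete a starting compound and inflate its products. Even cell-free culture medium can lose riboflavin when keto isoleucine is added, apparently through faster degradation.

To matter, though, the reaction must remove an appreciable share of your analyte in the time available. For labile neuropeptides it does. Peptidases cut them despite freezing at one minute, which is why brains for that work are first heat-stabilized at 95 °C.

Your list contains only the three parent monoamines, and these give comparable signals in promptly frozen and heated rat brain. The evidence is modest, but it covers your conditions. Several of their metabolites do read high without heating, but you aren't measuring those or estimating turnover. Go ahead and snap-freeze as planned.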